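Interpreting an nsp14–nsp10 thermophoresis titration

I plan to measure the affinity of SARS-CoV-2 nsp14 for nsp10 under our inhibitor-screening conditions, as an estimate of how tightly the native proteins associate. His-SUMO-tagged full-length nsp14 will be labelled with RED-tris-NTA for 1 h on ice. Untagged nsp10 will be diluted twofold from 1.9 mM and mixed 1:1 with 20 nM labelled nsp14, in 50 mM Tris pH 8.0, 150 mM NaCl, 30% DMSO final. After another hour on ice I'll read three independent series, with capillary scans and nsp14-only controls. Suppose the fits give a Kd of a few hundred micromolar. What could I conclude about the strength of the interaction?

The most consequential ingredient is the 30% DMSO, roughly 4 M. At that level it can weaken hydrophobic contacts and partly unfold proteins. Nsp10 binds across an extensive interface and stabilises a flexible region of nsp14, so this association is especially exposed. A hundredfold weakening needs only about 11 kJ/mol, which is plausible here. Independent series, clean capillary scans and nsp14-only controls would not reveal it, because all share the solvent.

The titration also reaches 950 µM nsp10, roughly 14 mg/mL. Viscosity, self-association or interference with the noncovalent dye could contribute a concentration-dependent signal there. With a Kd of 300 µM, the top point is only about 76% saturated, so even modest drift could shift the fit severalfold.

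The result would therefore be only an approximate apparent Kd in 30% DMSO. It would not show that the native interaction is weak, and the proteins probably bind considerably more tightly in aqueous buffer. The titration should be repeated without DMSO and at a few intermediate concentrations, with a labelled His-SUMO control titrated with nsp10 and a check of folding. The DMSO-free value is the appropriate estimate of native affinity.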